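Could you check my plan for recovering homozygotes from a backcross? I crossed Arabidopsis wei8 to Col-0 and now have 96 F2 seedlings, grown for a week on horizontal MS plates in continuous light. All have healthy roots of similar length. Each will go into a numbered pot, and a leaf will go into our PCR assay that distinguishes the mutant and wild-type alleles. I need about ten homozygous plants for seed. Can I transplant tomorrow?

Your plants will be identified by PCR, so their healthy roots are no obstacle. Horizontal growth causes trouble when root appearance must reveal weak auxin deficiency. That job calls for vertical plates with three dark days and four in continuous light, which bring out gravitropic defects and meristem degeneration in wei8. A DNA genotype is the same however the plate stood.

Transplant tomorrow without selecting by appearance. Run the PCR with both parental controls and a water blank. Expect about a quarter to be homozygous mutants, comfortably above ten, and collect their seed separately.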